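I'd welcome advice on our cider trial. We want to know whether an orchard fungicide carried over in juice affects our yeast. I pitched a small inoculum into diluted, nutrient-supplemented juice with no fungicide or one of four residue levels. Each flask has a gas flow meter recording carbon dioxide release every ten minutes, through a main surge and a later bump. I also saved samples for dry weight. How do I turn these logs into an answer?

Start by graphing release rate G against total gas produced C, allowing for dissolved carbon dioxide. Treat the surge and the bump as successive phases, keeping C cumulative. The tempting shortcut, comparing initial exponential rises, overlooks anything confined to the bump. It also blends top speed with nutrient affinity, so a gain in one can disguise a loss in the other.

Fit each phase by least squares to G = r·C·(C0 − C)/(C0 − C + K). You get a maximal rate r, a projected endpoint C0, and a constant K that grows as apparent affinity weakens. Distrust the split between r and K if the peak falls near C0/2, and skip phases peaking earlier.

Pair each phase with its fungicide-free counterpart and plot y = x·rtreated/rcontrol against x = Kcontrol/(Kcontrol + Ktreated). Unaffected yeast stays at (0.5, 0.5). Points directly beneath have lost maximal rate, points toward the origin have lost affinity, and points alongside show compensation.

I'm adapting a lightly tested heat analysis, so use your dry weights to select stretches where gas tracks biomass. Yeast can keep fermenting after growth stops.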